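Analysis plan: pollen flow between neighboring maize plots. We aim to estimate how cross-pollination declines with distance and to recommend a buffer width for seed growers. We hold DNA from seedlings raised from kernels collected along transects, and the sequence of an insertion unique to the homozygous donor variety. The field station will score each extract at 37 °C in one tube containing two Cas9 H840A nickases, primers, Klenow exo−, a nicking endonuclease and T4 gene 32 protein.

Missed positives would make the recommended buffer too narrow, so primer acceptance precedes any modeling.

Guides will lie on opposite strands, 100–250 bp apart, with PAMs outward. Each primer will comprise a nicking-site tail, about 16 flap-binding bases and a 3′ overhang reaching inward beyond the protospacer. **We will accept a primer only if its overhang, evaluated separately, has a nearest-neighbor melting temperature above 50 °C.** This typically requires 15–25 bases. The flap segment will not be optimized.

Whole-primer values will play no part in acceptance. Bound Cas9 appears to terminate strands arriving from the other site, leaving them complementary only to the return primer's overhang. If that pairing is short, especially with gene 32 protein destabilizing it, copying stays linear and true hybrids can score negative.

Because the criterion is empirical, we will first confirm detection of known hybrids with an internal probe, alongside recipient-variety and Cas9-free controls. We will then fit a binomial regression of hybrid status on distance, excluding runs with failed controls, and report where its upper confidence limit falls below the growers' tolerance.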